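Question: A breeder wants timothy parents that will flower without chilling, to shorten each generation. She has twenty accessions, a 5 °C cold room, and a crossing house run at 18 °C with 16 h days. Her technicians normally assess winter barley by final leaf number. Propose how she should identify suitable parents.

Model answer: The tempting choice is an indirect test inherited from a different species. Such tests depend on a link between indicator and outcome, and where that link is weak, very different individuals get the same score.

Here the indicator is leaf number and the outcome is flowering. Equal counts with and without cold could lead her to choose parents that never head in her crossing house, because timothy's count often stays flat even when chilling is indispensable.

She should compare unchilled plants with plants given 12 weeks of short-day cold, moving both into the crossing house together. For about 100 days she should record heading dates, non-heading plants and tiller types, counting stems with nodes but vegetative tips as elongating only. She should keep accessions that head promptly and fully unchilled, and specify 16 h, since northern types that flower unchilled at 20 h may fail on her benches.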